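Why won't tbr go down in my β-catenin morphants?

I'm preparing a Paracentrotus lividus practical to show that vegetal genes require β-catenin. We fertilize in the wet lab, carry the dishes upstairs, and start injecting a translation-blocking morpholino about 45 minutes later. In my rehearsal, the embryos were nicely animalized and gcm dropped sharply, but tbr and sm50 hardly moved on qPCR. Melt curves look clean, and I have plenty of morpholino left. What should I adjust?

Most people would raise the dose, but that risks toxicity and cannot touch protein the zygote has already made. The adjustment you need is to carry the eggs upstairs unfertilized, inject them, and add sperm afterward.

Sperm entry starts a wave of β-catenin synthesis. In P. lividus, the first 20 minutes or so provide enough to turn on tbr and sm50 at about their usual levels. That early protein probably persists longest in the skeletogenic micromeres. The cells expressing gcm need several hours of synthesis, so your injection still catches them.

Here is how I would run the next rehearsal:

1. Inject unfertilized eggs at your current dose, then fertilize them.
2. Fertilize more eggs from that female. Inject some at 45 minutes and keep the rest as controls.
3. Photograph all three groups as they develop. Expect both injected sets to be animalized, which shows students why shape cannot reveal whether the earliest input was removed.
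4. Extract RNA when controls reach late blastula and mesenchyme blastula, at approximately 10 and 15 hours. This separates switching genes on from keeping them on.
5. Assay tbr, sm50, gcm, foxA and a stable reference. Calculate ΔCt as target Ct minus reference Ct, then subtract the control ΔCt to get ΔΔCt. With efficient primers, relative expression is 2^(−ΔΔCt).
6. Look for gcm and foxA below 0.5 in both injected sets, and for tbr and sm50 to collapse only in the set injected as eggs. That pattern demonstrates dependence satisfied by brief production.
7. Hybridize fixed embryos with a tbr probe. The delayed set should have fewer positive cells, scattered within the epithelium, despite its reassuring qPCR values.

Do rehearse this before class. The short window is based on sparse photoactivation data, so its application to needle timing is inferred, and reductions smaller than twofold remain possible.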